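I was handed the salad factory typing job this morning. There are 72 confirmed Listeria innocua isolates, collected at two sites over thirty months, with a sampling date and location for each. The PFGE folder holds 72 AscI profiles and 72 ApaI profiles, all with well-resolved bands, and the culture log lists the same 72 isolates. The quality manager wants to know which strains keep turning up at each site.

A rushed answer would call every repeated pattern persistent, even if it appeared only within one week or once at each factory. I need to keep sites apart and set the interval first, so I will require recurrence over at least six months.

Is it safe to require both profiles? That goes wrong when an L. innocua clone gives good AscI bands but no ApaI pattern, because the whole clone then drops out, however long it has been resident. Here the log has 72 isolates and each enzyme gave 72 readable profiles. Nothing was filtered out before the folder reached me, and requiring both loses nobody. Ordinary two-enzyme pulsotypes are right, with no extra digests or special categories.

I will compare patterns using Dice and UPGMA at 1.5% tolerance, inspect the matches by eye, and give isolates the same pulsotype when both profiles are indistinguishable. For each type at each site, I will list the first date, last date and locations. My report will identify those meeting the threshold and mention that repeated arrival on raw leaves could also explain recurrence.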